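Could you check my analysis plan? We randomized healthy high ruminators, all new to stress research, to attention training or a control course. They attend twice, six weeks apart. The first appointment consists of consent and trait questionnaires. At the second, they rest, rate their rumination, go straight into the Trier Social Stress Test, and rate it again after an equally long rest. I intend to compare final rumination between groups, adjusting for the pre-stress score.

Go ahead as planned. Reliable rumination increases can nearly disappear when people repeat the stressor, and a baseline taken well beforehand can hide a rise. Your participants meet the stressor only once, and their resting rating immediately precedes it, so you need no additional baseline.

Regress post-stress rumination on group and pre-stress rumination, and report the adjusted group difference with its confidence interval. As the usual manipulation check, confirm that rumination itself rose in the control group, and plot both groups' raw scores.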